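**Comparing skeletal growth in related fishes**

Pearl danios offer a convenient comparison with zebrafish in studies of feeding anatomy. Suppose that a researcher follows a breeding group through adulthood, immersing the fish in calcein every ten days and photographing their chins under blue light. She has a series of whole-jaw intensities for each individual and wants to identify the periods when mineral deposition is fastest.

Whole-jaw intensity may include skin. In zebrafish, calcein stains the dead keratin caps of breeding tubercles. This fluorescence vanishes within a day of shedding and reappears 7–14 days later, mimicking a burst of deposition. That schedule may differ in pearl danios, so inspect a few stained fish daily, looking sideways for protruding cones.

If cones are present, combine their positions from all sessions into one exclusion map, widen it to cover their halos, and measure bone and background outside it throughout. Where little bone remains, use confocal sections beneath the epidermis.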